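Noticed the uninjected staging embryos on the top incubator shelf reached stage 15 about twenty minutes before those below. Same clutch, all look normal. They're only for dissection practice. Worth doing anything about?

No, they're fine to use. Twenty minutes by stage 15 is only about a 2% difference, which is within normal staging uncertainty and easily explained by the top shelf being a fraction of a degree warmer.

Just dissect the faster ones first. If you'd like a longer practice session, and these are Xenopus laevis, move some to 14 to 16 °C to slow them down. When timing matters in a real experiment, keep treated and control dishes on the same shelf and stage by morphology.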